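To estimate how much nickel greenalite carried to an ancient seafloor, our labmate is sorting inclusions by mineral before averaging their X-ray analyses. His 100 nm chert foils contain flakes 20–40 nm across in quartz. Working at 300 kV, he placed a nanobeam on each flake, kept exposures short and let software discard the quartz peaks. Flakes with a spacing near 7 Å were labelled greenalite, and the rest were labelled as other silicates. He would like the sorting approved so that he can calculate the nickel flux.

Both categories need rechecking. Even a narrow beam passes through quartz above or below a buried flake. Successive scattering in the two crystals creates extra spots that the software will retain, so real greenalite may be rejected. Meanwhile, other layer silicates have a 7 Å repeat and may be accepted.

The most useful change is to irradiate longer before collecting the pattern. Quartz turns amorphous sooner than greenalite, and its reflections and double diffraction disappear together.

He should begin by calibrating against the 4.26 and 3.34 Å spacings of unexposed quartz and imaging textures, which cannot be recovered later. Any valence measurements belong beforehand, with a defocused probe, or on other flakes. He should also try one flake he can afford to lose, as the approach rests on experience with chert foils and has no measured dose limits. If it decays as fast as its host, he will need low-dose nanobeam patterns from grains reaching both foil surfaces.

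For each target, he should save an untreated pattern and then expose the flake and all the quartz being sampled at normal imaging brightness. He can condense slowly if periodic patterns show no change, avoiding a fully focused probe. The endpoint is a broad halo near 4 Å with sharp flake spots and no quartz spots. Flux times exposure time gives a guide dose for the next flake.

Before tilting, he should verify that the surviving spots have not moved and that no magnetite reflections have emerged at 2.97 or 2.53 Å. He can then turn the flake edge-on, treat any fresh quartz, and record with the camera length and beamstop set to resolve 0.43 nm⁻¹, blanking the beam during pauses.

After indexing spacings and angles on several flakes, he should accept as greenalite those showing the roughly 23 Å superlattice alongside 7.2 Å layers. Any nickel-to-silicon ratios must come from foil-spanning grains, because amorphous silica still emits silicon X-rays.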